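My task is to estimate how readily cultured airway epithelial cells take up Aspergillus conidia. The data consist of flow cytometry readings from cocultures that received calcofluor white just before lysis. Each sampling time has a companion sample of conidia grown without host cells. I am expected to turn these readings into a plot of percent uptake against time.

Conidia that remain outside epithelial cells can stain much more faintly than conidia grown alone for equally long. If I set my cutoff from the companion samples, I could therefore plot extensive uptake where almost none occurred.

I need to see location directly. I will repeat the series with conidia labeled beforehand, fixing and staining host membranes at each time. After collecting confocal z-stacks through the whole cell depth, I will inspect side views and plot the percentage of cell-associated conidia lying wholly within the cell boundary.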